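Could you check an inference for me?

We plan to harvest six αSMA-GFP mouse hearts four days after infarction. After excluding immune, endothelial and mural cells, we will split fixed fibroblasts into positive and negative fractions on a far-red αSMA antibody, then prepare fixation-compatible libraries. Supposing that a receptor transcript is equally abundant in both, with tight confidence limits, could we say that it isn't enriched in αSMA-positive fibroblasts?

Your negative group consists of whatever fails to light up, which can be risky. When a stand-in for a trait reaches only some of its bearers, the others join the controls and flatten the contrast.

That happens when these hearts are sorted on GFP at day 4. The reporter misses roughly four fifths of αSMA-positive cells, probably because it trails the protein. But the error requires GFP to decide where each cell goes, and your gates read αSMA itself. A myofibroblast that has yet to turn green still binds antibody and enters the positive tube.

So keep your day and your gates, and run the usual comparison, paired by heart. With that result, you could report no appreciable enrichment at day 4, within your confidence limits.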